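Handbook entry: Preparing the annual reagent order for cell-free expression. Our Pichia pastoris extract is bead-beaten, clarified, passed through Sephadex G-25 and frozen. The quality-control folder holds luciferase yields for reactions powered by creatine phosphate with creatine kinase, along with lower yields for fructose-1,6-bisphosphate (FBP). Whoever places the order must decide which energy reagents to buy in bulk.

Ordering from those records could commit us to the weaker system, because G-25 probably removes small molecules that glycolysis needs to use FBP.

1. Remake the extract, keeping half off the column. Unfiltered Pichia extract can reverse the ranking, with FBP yielding roughly double.
2. Do not substitute NAD and phosphate supplements. They appear not to repair filtered extract, and NAD can depress unfiltered yields.
3. Test both sources at 20 mM in both halves with one reporter, since the evidence is limited.
4. Order for the best pairing of extract and source.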